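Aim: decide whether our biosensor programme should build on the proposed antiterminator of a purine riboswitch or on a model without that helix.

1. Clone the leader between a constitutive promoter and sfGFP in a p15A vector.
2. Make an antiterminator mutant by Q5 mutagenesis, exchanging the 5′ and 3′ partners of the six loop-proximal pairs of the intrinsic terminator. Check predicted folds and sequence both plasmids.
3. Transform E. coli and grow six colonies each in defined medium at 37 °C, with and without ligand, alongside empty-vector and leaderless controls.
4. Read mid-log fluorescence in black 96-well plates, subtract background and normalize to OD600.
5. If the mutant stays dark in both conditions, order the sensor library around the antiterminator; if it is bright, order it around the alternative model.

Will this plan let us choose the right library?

The leader folds as it emerges from polymerase, so the order of events matters here. The aptamer appears first, then the terminator's 5′ arm, which is briefly available to pair upstream before the 3′ arm arrives. Your swap changes that 5′ arm and should weaken the proposed antiterminator while preserving terminator complementarity. If the model is right, a dark mutant is a sensible prediction.

Several routine worries seem manageable. Stable sfGFP is suitable for cultures grown continuously with or without ligand, and your controls establish background and reporter function. Endogenous purines could partly occupy the aptamer, but the wild-type comparison will reveal whether enough switching range remains.

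The difficulty is that the RNA could also go dark without that antiterminator existing. The loop-proximal pairs are where the terminator starts to close, and exchanging partners preserves pairing while potentially changing stacking and the loop-closing interaction. Polymerase passes the U tract only briefly, so a hairpin that closes sooner could terminate regardless of ligand. Moreover, the alternative model also needs something to hold off termination. If that involves these same bases contacting the aptamer, your swap disrupts it too. Predicted equilibrium folds cannot exclude either possibility. Brightness is similarly ambiguous, because a slower or misfolded terminator could allow readthrough under both models.

I am fairly confident that step 5 risks selecting the wrong library, and I would make two changes before ordering. First, mutate the proposed upstream partner to complement your swapped sequence, testing that change alone and with the swap, while preserving any overlapping aptamer pairing. Restored ligand-dependent expression in the combined mutant would be good grounds for the antiterminator library, whereas failed rescue would leave the question open. Second, compare the original and swapped terminators in the same reporter without the upstream competing sequence. If they terminate equally well and the full-length swap still switches normally, the alternative library becomes the better bet.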